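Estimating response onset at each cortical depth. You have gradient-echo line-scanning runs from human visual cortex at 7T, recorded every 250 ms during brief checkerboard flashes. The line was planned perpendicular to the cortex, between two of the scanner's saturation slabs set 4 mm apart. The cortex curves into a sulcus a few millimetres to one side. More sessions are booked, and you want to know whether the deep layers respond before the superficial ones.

The 4 mm is a console setting, and the real line may reach into that sulcus. A slab's edge is blurred over a distance that scales with its thickness divided by the pulse's time-bandwidth product, so thick slabs can leave a line several times wider than planned. Without phase encoding, different layers of the curving cortex then share a readout position, mixing their onsets.

Measure the line before fitting any latencies.

1. Acquire phase-encoded images with your functional timing, including one without saturation. For thickness T and signed gap G, centre the slabs at ±(T + G)/2.
2. Begin at +4 mm or slightly above, then reduce G. Some systems give about 7–9 mm at +4 mm, whereas others need overlapping slabs to match that. The reason is unsettled, so test yours. Enter negative gaps only while enough centre signal survives.
3. Average about ten cross-line profiles per setting. Record full width at half maximum (FWHM), centre signal relative to the reference, and leakage, meaning outside signal divided by total signal. Compute leakage for both the FWHM and your intended 4 mm, since the first flatters broad lines.
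4. Keep the narrowest setting with adequate temporal SNR and report its measured width.

Expect about 6–9 mm, because further narrowing heavily saturates the line itself. If your cortex bends within that width, program four Shinnar–Le Roux bands to reach about 4 mm. Place two inner bands 3 mm apart (15 mm thick, time-bandwidth product 19, 7.8 ms, 110°). Add two outer bands (120 mm, product 2.7, 3.8 ms, 120°) with their soft edges away from the line. Root-flip the pulses to reduce peak power, and keep TR near 250 ms for SAR.

Check width, centring and residual fat on a saturated, phase-encoded image every session. If your original setting includes the sulcus, treat the existing onsets as mixtures of depths.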